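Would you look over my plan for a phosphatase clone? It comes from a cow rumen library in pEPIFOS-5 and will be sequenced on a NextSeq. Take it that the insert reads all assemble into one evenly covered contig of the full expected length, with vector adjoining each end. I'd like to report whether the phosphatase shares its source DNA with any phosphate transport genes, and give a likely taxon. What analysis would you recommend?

Standard annotation will do the job. The case that needs extra work is a fosmid yielding two contigs that cannot be joined. In libraries like yours, those can be separate inserts lying between two whole vector copies, and their linkage has to be settled by long reads with the vector kept in.

You describe one full-length contig, bounded by vector, that accounts for all the insert sequence. There is no second contig to link by mistake.

1. Mark the two vector junctions and trim the backbone.
2. Predict the coding sequences and search their products against protein and domain databases.
3. Locate the phosphatase and any phosphate transport genes, recording their order, strands and distances.
4. Compare taxonomic matches along the whole contig and choose the most specific rank that they consistently support.
5. Draw the insert as a single map and deposit the annotated sequence.

Go ahead with the NextSeq data alone, and report any transport genes on that contig as physically linked to the phosphatase.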